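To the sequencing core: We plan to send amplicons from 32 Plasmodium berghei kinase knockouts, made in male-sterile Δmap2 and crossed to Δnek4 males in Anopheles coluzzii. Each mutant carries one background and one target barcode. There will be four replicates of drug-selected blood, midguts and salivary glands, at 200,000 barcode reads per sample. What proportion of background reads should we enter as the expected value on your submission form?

Reply: People usually worry that the background will swamp the targets, but at your depth an average target will still get thousands of reads.

What I'd question is whether a mutation picked for its effect at one stage stays silent at the others. Cells reuse their components, so removing one for a particular purpose often costs a second function. A domain swap designed to block cutting of the fly receptor Robo3, for example, abolishes binding to a partner that helps it reach the surface, inviting the wrong explanation for any weak signal.

For you, the intended loss is male fertility, and the function taken for granted is development after fertilization. If you enter 50% throughout, we could reject sound libraries for a biological shortfall, which would also make your targets look enriched.

Expect close to 50% only in blood. With Δmap2, the share is lower and varies widely in both oocysts and gland sporozoites. Impaired sporozoite development may be responsible, and the evidence is too sparse to give you a number. I recommend making the pool in Δhap2 and sending a pilot first: blood from day 5 after transfection onward, midguts about 12 days after feeding, and glands at 21 days. We'll report background divided by background plus target reads for each sample. Scale up if the mosquito values stay near half and cluster about as closely as the blood values.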